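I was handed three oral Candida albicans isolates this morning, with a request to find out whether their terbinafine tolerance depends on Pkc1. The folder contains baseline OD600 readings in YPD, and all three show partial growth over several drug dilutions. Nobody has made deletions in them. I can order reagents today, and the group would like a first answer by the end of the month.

My instinct is to buy the most selective inhibitor, which would be cercosporamide. But the partner here is terbinafine, and that combination can look negative even when Pkc1 matters. Hypersensitive mutants reportedly become resistant when it is added. Knowing that it works with fluconazole is no reassurance, even though both antifungals block ergosterol synthesis. I will order staurosporine.

Each isolate needs its own twofold titration, covering about 5 to 1,000 ng/mL. I will keep the top dose that spares about 90% of growth, then run terbinafine with and without it, including weakly inhibitory concentrations. After 48 hours at 30°C, I will subtract blanks and normalize each series to its own wells without terbinafine. I am looking for a drop in the concentration needed for 80% inhibition.

This choice rests on little direct evidence, so I will watch for wells where the inhibitor improves growth. A micafungin series will tell me whether the stock is active, though not whether it suits terbinafine. Since staurosporine hits many kinases, I will call any positive provisional until we have mutants.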